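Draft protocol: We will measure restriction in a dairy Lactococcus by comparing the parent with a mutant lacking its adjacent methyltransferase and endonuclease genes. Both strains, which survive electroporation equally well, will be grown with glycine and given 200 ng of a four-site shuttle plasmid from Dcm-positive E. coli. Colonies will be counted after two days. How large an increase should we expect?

Comments: Unequal killing by the pulse would be most readers' worry, but survival is matched.

However, the count shows only whether DNA was excluded, and when two agents can do one job, eliminating either changes little. Two proteases trim the surface protein annexin A2 to nearly the same length, for example, so blocking one leaves a similar band.

Here, methyltransferase loss could derepress a nuclease that destroys methylated plasmid. This can occur in Pectobacterium and needs excluding in your strain. No increase can be promised, because one strong barrier might succeed another.

1. Inactivate only the endonuclease, and report that mutant's efficiency divided by the parent's.
2. Transform all three strains with plasmid from E. coli, the parent and the double mutant. Suspect a second barrier if the double mutant strongly favours its own.
3. Express the methyltransferase while growing competent double-mutant cells, alongside an empty-vector control. If it represses such a barrier, only the methylated preparations should improve.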